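A fluorescent version of ATP can glow brighter when the enzyme holding it changes shape, then fade when the cleaved product drifts off. From today's reading, the two can run at the same observed rate. Their cancellation is probably why a real step sometimes leaves no mark on the trace.

I also read about frozen cartilage microtissues. Thawing them straight into serum-free medium can kill the outermost cells, probably through a sudden osmotic change, while overall viability stays reassuring. Imaging shows where the dead cells are. Either way, the net figure says little about a component with behaviour of its own.

Now for my own job.

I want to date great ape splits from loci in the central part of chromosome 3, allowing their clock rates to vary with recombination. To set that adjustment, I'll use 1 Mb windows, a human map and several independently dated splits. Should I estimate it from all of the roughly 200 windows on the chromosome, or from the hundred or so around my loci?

More windows promise precision, but they also bring in a different kind of sequence. The ends recombine heavily and diverge faster, so their positive contribution could erase a negative one, much as fading erases brightening. And as with the cartilage, the components occupy different places, so I can separate them just by position. If I pool them, I might assign faster clocks to high-recombination loci that really run slower, making their dates too young.

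The smaller set needn't give a weaker version of the same answer. In the middle half of an ape chromosome, the covariance can turn negative and keep falling with split time, possibly because purifying selection works better with more recombination. Labs don't all agree, so I must see what chromosome 3 does.

I'll use the central windows, after plotting divergence by position to confirm that any fast regions lie outside them. I'll vary the boundaries, estimate the adjustment from the slope of covariance against split time, and list the whole-chromosome slope separately for comparison.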